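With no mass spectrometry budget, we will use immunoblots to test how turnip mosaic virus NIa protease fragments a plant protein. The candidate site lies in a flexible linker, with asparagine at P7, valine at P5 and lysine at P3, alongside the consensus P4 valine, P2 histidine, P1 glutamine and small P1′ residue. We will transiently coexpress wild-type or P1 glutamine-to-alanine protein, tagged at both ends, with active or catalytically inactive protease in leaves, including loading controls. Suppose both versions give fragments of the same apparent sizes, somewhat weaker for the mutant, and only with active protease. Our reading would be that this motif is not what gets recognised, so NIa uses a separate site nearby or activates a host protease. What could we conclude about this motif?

The inactive protease control would establish that fragmentation depends on NIa activity, and tags at both ends would help distinguish a discrete cut from general degradation. Loading controls would not make the weaker mutant bands a measure of cleavage rate, since expression and fragment stability can also differ.

The proposed reading rests on the assumption that replacing P1 glutamine with alanine makes this site uncleavable. Glutamine is strongly preferred, but NIa recognises an extended stretch of substrate. The mutant retains P4 valine, P2 histidine and the small P1′ residue, all in an accessible linker, and alanine removes favourable contacts without obstructing the pocket. Moreover, coexpression exposes the substrate to abundant protease for days. If the wild type were cut within minutes, a mutant cut a hundred times more slowly could still be largely processed by harvest. Somewhat weaker fragments of the same sizes are just what residual cleavage could produce.

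The neighbouring residues offer a second possibility. Shifting the register by one places the P5 valine at P4 and the new alanine at P1′. This puts lysine at P2 and histidine at P1, a poor match that makes it less likely, but an immunoblot could not detect the one-residue difference. Nor could it distinguish the original site from another a few residues away. A separate site or a host protease thus remains possible, but neither is needed to explain the result.

A more informative mutant would remove the other recognition contacts too. If the fragments disappeared while full-length protein accumulated, that would show that the motif is required and favour direct NIa cleavage, without proving it. If they persisted, the alternatives would gain real support.

The supposed result would show only that P1 glutamine is not essential for NIa-dependent fragmentation under these conditions, and the motif could still be the recognised site. Before rejecting it, repeat the same assay with one additional construct that replaces both valines, the histidine and the glutamine while preserving linker length.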